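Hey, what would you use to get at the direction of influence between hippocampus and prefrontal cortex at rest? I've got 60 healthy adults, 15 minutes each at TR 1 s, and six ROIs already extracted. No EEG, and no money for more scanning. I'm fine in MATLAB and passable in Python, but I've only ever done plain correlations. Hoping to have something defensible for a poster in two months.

I'd use spectral dynamic causal modelling (DCM) in SPM, with parametric empirical Bayes (PEB) for the group analysis. It's designed for resting data, runs in MATLAB, and estimates each region's haemodynamics. Six ROIs and 60 people suit it well, and two months is realistic.

1. Write down the connections you care about first, including whether you predict stronger hippocampal influence on prefrontal cortex or the reverse.
2. Check your time series. They should have motion, white matter, CSF and slow drift removed, ideally without the usual 0.08 Hz low-pass filter. Don't delete high-motion volumes, since the model needs continuous data. Exclude heavy movers instead, for example above 0.25 mm mean framewise displacement.
3. Work through the resting DCM example in the SPM manual, then adapt it. Specify a fully connected model with no driving inputs, choose cross-spectral densities, and set your own TR and echo time.
4. Fit a few people to gauge run time, then batch the rest with spm_dcm_fit. Check the fits with spm_dcm_fmri_check and investigate any with much lower explained variance than the others.
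5. Run spm_dcm_peb on the A matrix, with a constant and mean-centred motion, followed by spm_dcm_peb_bmc. Report connections with posterior probability above 0.95.
6. Test the difference between the two directions with a contrast. One passing threshold while the other fails doesn't establish asymmetry.
7. Refit the first and second halves of each scan separately. Agreement would make a persuasive poster panel.

Allow two weeks for learning, three for fitting and checks, and the rest for the poster. When plotting, remember that columns of A are sources and rows are targets.

Regression DCM in the TAPAS toolbox is a much faster fallback and better for large networks, though it assumes fixed haemodynamics. GIMME is useful if individual differences are your main interest. I'd avoid Granger causality here, because regional vascular delays can masquerade as direction, and both alternatives share that risk. Cortical lags of around a second probably reflect mostly local haemodynamic response timing, which delays each region's own signal too, so global signal regression won't fix them. This is unsettled and may not extend to hippocampus, so check by cross-correlating each ROI with the mean grey matter signal. Be cautious if influence simply runs from early regions to late ones, even in spectral DCM.

Describe the result as model-based effective connectivity among these six regions, since unmeasured regions could drive both ends.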